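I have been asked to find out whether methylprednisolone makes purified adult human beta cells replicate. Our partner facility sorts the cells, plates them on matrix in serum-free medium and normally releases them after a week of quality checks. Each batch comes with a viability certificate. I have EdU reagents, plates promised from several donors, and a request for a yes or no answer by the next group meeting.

The week at the facility is what catches my eye, because my first dose would land on day 7 or later. Adult rat beta cells cultured this way respond to glucocorticoids started by day 3, yet can be unresponsive by day 6 with their viability intact. A certificate therefore cannot tell me whether the cells can still respond. The rat evidence is thin and the window is not established for human cells, so I need to test it.

I will ask the facility to split each donor's cells and begin 1 µM methylprednisolone on day 1 in one set. I will start the other on day 8. Both get six days of exposure, renewal every three days, EdU for the final 72 hours and their own age-matched vehicle wells. Parallel live counts against baseline and vehicle will need longer treatment, since rat cultures take about two weeks to expand clearly.

If only the early set responds, timing matters here too. If both fail, I will check dose, glucose and detection. If I can obtain only week-old plates, I must report a negative as inconclusive.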